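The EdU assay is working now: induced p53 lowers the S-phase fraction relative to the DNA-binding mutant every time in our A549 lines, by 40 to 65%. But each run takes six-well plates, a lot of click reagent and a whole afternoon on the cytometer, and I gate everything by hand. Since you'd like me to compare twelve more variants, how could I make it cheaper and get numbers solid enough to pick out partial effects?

Move to 96-well imaging with automated counting.

1. Seed about 3,000 cells per well, keep your induction timing, and pulse with 10 µM EdU for an hour.
2. Click in 40 µl per well, add Hoechst, and score 2,000 nuclei in CellProfiler using one thresholding rule.
3. Normalise each line to its uninduced wells, with wild type and empty vector on every plate. Your mutant may inhibit A549's endogenous p53, inflating the difference, so keep it only as a comparator.
4. Run triplicate wells on four separate days, treating days as replicates, and check p53 levels so low expression isn't mistaken for partial function.

Compare one plate with your flow assay first. Without an imager, use a cytometer's plate loader, 50 µl reactions and a batch gating template.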